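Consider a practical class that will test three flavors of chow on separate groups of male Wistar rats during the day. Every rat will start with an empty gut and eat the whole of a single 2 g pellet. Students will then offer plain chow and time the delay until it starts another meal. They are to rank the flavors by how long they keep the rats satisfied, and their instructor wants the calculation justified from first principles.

The usual measure is the satiety ratio, R = I/m, where I is the delay and m is the meal's mass. Its flaw is that predicting from it forces the delay to be proportional to the meal. In male Wistar rats taking chow freely during the light phase, it mispredicts waits across meal sizes, and gut fullness calculated from all bouts does better.

Now follow how the class's numbers arise. Fullness after eating is whatever remained beforehand plus the food eaten. Here that is 0 + 2 g for every rat, so fullness and meal size are the same constant. There is no earlier food to account for and no second meal size to predict.

It follows that R = I/2 for each animal, and that each group's mean ratio is half its mean delay. Halving preserves order, so one flavor has a higher ratio than another exactly when it has a longer delay. Proportionality never enters the comparison.

The students should divide each delay by 2 g, average within flavors and rank the averages.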